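An enzymologist would suppose that an iron-sulfur cluster held by three cysteines needs all three. I read that replacing one can leave much of the activity once the cluster is chemically rebuilt, probably because excess iron and sulfur refill the damaged site. A real attachment point then looks dispensable.

Colicin N offers a companion case. This antibacterial protein needs a surface sugar to drain potassium from E. coli, yet still works when an enzyme supplying the sugar is deleted. Perhaps a few receptors suffice. Both experiments invite me to confuse impairment with absence.

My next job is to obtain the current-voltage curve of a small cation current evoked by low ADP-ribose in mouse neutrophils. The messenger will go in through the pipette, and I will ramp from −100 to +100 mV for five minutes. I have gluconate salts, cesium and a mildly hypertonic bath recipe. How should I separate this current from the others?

I am tempted to make conditions unfavourable for anion flow and call the result zero. But a fraction of a large activity can equal the whole of a small one. My bath would be the missing cysteine or the interrupted sugar supply, and leftover anion current would be the response that carries on. It would bend my curve upward at positive voltages, and I would report false outward rectification.

The neutrophil details have to be learned: dialysis alone activates the "swelling" current, even in a hypertonic bath, and gluconate still carries it. Perforated patch prevents this but would exclude my ADP-ribose. I will therefore use gluconate on both sides, with 100 µM NPPB in the bath from the start, after checking its effect on my current. I will also keep pipette ionic strength near 150 mM and replace no salt with sugar, since dropping to 50 mM roughly quadruples the anion current.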